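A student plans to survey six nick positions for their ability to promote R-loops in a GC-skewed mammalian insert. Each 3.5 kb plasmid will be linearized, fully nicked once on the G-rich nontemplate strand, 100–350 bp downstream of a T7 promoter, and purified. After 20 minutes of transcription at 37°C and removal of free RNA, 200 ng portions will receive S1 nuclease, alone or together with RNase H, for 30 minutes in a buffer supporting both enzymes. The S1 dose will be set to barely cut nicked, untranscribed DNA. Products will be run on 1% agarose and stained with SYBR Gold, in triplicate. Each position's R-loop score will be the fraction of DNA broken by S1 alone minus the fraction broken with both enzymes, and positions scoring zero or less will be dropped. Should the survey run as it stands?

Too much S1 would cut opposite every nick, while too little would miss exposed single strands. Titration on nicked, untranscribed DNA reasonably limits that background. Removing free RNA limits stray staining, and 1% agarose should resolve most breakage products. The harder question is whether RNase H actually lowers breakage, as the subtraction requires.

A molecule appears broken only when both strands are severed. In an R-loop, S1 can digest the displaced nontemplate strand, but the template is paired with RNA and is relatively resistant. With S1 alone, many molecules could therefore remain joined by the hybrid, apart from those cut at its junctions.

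The first term of the score may thus be small even at an excellent position. The second term is a valid background only if a molecule stripped of its RNA behaves like one that was never transcribed. That requires the displaced strand to be both intact and available for pairing. S1 in the same tube threatens its integrity, while a free, G-rich end at the nick allows it to peel away and fold. In either case RNase H would uncover a stretch of template for S1 to sever. Changing the order of addition would not exclude the folding.

How many molecules behave this way cannot be read from the design. Nevertheless, the supposed background can rise with the very R-loops being measured, so productive positions could score below zero and be discarded.

The survey should not run as it stands. Its background should come from DNA that has never held a hybrid. For each position, 200 ng portions of transcribed and mock-transcribed DNA should receive both enzymes together for 30 minutes, in triplicate, and the score should be the gain in breakage caused by transcription. An unnicked plasmid should be treated alike for comparison. Because cleavage efficiency may vary with the flap sequence, a low score should be confirmed with the hybrid-binding antibody S9.6 before that position is dropped.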